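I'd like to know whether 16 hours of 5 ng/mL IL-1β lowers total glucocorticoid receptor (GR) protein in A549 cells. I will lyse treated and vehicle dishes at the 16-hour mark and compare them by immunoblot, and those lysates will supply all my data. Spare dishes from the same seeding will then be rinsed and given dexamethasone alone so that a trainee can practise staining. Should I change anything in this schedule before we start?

No, the schedule suits your question.

There is a reason to care about the steroid medium when the readout is nuclear GR after dexamethasone. In A549 cells, overnight IL-1β produces a fall of about 30% in that signal provided the cytokine remains during the challenge. Rinse it off and give steroid alone, and there is no clear fall, which can be mistaken for a lack of cytokine activity.

Your samples are lysed at the end of pretreatment. They have had IL-1β right up to harvest, and nothing later added to the spare dishes can affect them.

Handle the treated and vehicle dishes alike, prepare whole-cell lysates, load equal amounts of protein, and keep the bands within the linear range of detection. Normalise GR to total protein in each lane, then express the treated value as a percentage of vehicle across independent cultures. IL-1β alone does lower receptor levels, although the 30% figure describes a different measurement and is not a target for your blot.

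Go ahead and harvest at 16 hours as planned.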